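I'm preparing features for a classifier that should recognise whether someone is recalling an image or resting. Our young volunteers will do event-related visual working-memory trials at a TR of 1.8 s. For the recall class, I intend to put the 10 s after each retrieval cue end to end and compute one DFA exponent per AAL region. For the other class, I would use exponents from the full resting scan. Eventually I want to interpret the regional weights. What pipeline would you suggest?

Rebuild the resting features before you train anything. As planned, one class is spliced and the other is intact, so the classifier could learn how the series were assembled. In this kind of task data, splicing phase-locked segments generally pushes the exponent above that of the intact run. Rest drops slightly when segmented and shuffled, and together these shifts remove most of the original task-rest gap.

1. Join each person's retrieval segments in order, starting with about sixty.
2. Divide the same duration of rest into nonoverlapping 10 s segments, then shuffle and join them.
3. Apply DFA with quadratic detrending to both classes, taking windows from both ends.
4. Fit log fluctuation against log window length over one shared range of small scales.

The classes still differ in segment order and gaps, so this may leave some processing bias. Keep the regional features alongside their global mean, because averaging can hide large local effects. Train on retrieval versus shuffled rest, and describe the weights as distinguishing those conditions, without claiming altered fractal dynamics.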